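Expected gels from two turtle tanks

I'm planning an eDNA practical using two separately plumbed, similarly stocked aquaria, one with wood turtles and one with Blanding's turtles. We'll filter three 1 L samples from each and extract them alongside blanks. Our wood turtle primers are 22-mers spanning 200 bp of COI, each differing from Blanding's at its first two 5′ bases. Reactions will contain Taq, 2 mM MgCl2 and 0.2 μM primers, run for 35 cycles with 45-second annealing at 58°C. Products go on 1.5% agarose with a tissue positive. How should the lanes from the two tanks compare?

The obvious expectation is a 200 bp band from the wood turtle tank and nothing from the Blanding's tank, since both primers mismatch Blanding's DNA.

That depends on the mismatches preventing amplification, and these are in the least effective position. Taq extends from the 3′ end, where each primer has 20 consecutive bases matching Blanding's perfectly. Two unpaired 5′ bases lower the melting temperature by only a few degrees at most, which is unlikely to prevent priming at 58°C in 2 mM MgCl2. Once the primers are incorporated, subsequent copies match them completely, and 35 cycles will largely hide any early lag.

To distinguish the species, redesign the primers with several mismatches at or near their 3′ ends, and check them against Blanding's tissue DNA.

With the present pair, expect the tanks to look alike. All six sample lanes should show a 200 bp band of broadly similar brightness, level with the tissue positive, while the blanks stay empty.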